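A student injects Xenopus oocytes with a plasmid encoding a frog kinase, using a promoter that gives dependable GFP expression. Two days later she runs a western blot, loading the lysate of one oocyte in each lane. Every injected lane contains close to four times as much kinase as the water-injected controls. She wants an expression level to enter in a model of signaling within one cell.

A hasty adjustment for nonresponding cells would inflate her estimate.

**When does a blot misrepresent individual cells?** It misleads when a lysate pools cells that accumulate the protein with cells that do not. Uniform GFP cannot exclude this, so pooled samples call for staining the protein itself and counting responders.

**Could that mixture be hidden here?** No. Each lane holds one oocyte, which is one cell, and the lanes agree.

**What should she enter?** She should use the ordinary ratio of loading-normalized injected signal to control signal, which is about four.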